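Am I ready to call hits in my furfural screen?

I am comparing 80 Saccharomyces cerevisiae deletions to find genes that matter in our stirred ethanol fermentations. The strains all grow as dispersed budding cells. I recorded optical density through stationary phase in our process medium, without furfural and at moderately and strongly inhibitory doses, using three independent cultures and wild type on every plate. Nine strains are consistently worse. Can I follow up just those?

Yes, provided the nine include strains affected in either lag or later growth. Optical density is a risky sole filter for filamentous fungi, whose mutants can look fine as young germlings in wells yet be sensitive as hyphae spreading over agar. Your strains are dispersed budding cells destined for a stirred tank. They have no hyphal extension to overlook, and your curves cover the growth you care about, so there is no need to rescreen the collection on agar.

Use the usual analysis. After correcting for blanks and initial density, find how long furfural postpones detectable growth. Also calculate 1 − treated/untreated density at a fixed time before the cultures level off. Comparing each strain with its own untreated culture helps account for deletions that always grow slowly. Examine both doses, and judge each score against the variability of your wild-type wells.

Take the reproducible hits forward and set the rest aside. Reintroduce each missing gene, check for rescue in the same microplate assay, and then try the confirmed strains in your fermenter.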